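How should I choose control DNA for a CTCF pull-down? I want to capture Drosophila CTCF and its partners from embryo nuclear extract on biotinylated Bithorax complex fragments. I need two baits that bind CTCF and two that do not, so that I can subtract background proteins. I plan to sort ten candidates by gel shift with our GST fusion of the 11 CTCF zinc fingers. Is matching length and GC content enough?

Best answer: The natural first move is to take whichever fragments fail to shift as your background controls. With your construct, that could put a CTCF site on the control beads. The GST-fused fingers of fly CTCF miss some Bithorax sites that the same mass of full-length fusion binds. If such a bait captures CTCF from your extract, you could subtract away the very proteins you want.

Sort the candidates with full-length GST-CTCF, which is active when made in bacteria. Begin with 0.2 μg per reaction. Check that a known site shifts, that an unrelated probe does not, and that GST alone gives no complex. Any fragment that has failed only with the fingers remains undecided until you repeat it this way.

This classifies your baits by binding in vitro. If you also want to describe them as sites occupied in embryos, test that by chromatin immunoprecipitation.

For the pull-down, biotinylate two fragments that shift with full-length protein and two of similar length and GC content that stay unshifted with it.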